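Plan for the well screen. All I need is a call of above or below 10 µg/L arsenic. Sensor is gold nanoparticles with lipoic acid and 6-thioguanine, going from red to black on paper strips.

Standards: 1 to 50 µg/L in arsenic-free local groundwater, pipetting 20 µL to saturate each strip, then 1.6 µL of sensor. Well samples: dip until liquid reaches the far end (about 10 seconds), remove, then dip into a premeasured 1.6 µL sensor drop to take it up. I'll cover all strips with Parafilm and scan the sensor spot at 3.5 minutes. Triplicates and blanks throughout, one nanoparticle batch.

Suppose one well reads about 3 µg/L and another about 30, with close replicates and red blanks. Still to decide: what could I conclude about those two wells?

Standards are pipetted and samples are dipped, so the calibration depends on both methods loading similar amounts. Both saturate the same paper, whose capacity sets the sample volume, and both use a measured 1.6 µL of sensor. Slightly incomplete wetting or a trace of sensor left behind might shift a reading by, roughly, tens of percent. To change either call, the error would have to be about threefold. Saturated strips leave little room for that, and the close replicates argue against erratic uptake. The groundwater matrix, nanoparticle batch, covering and read time are matched, and red blanks show that the sensor isn't darkening by itself.

The loading difference could matter for a well reading 8 or 12 µg/L, but these two are far enough from the cutoff. Record the well reading about 3 µg/L as below 10 µg/L and the well reading about 30 µg/L as above. Flag the second as unsuitable for drinking or cooking without arsenic removal.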